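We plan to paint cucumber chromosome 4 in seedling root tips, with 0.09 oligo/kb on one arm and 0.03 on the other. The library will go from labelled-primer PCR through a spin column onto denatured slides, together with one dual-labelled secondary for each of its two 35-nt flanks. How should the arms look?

Notice that nothing in your workflow removes either strand. A duplex delivers every tag in two complementary forms, and a detector that works by base pairing sees only one form.

Both of your strands will bind, so half the flanks on the chromosome will go unlabelled, sacrificing a theoretical 40% of the light. The denser arm may look acceptable, but expect the sparse one to be dimmer than it need be, perhaps patchy enough to suggest missing oligos.

Add the reverse complements of your two secondaries. All four should be 33-mers, lacking the 2 nt beside the genomic segment, with the primers' fluorophore at both ends. Combine about 1 µL of a 10 µM premix with 1 µL of probe in 18–20 µL. Any pairing between secondaries does not erase the benefit, so denature them all with the probe and hybridize once, overnight at 37°C.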